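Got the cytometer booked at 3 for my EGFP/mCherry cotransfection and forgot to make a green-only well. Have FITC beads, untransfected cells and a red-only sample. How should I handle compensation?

Your best option is to borrow some EGFP-only cells before 3. Another cell line is fine if it's at least as bright as your samples and you have matching negative cells. FITC beads are a poor substitute because their spectrum differs from EGFP's, giving the wrong spillover value.

If you can't find any, run anyway. With mCherry excited by a separate 561 nm laser, EGFP spillover is usually negligible. Set voltages with the untransfected and cotransfected cells, keeping the brightest on scale, then record the red-only control and your samples, saving uncompensated data.

Transfect a green-only well today, run it in a day or two at identical settings, and apply compensation afterwards. That matters most if both proteins are excited at 488 nm, in which case treat double-positive percentages as provisional until then.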